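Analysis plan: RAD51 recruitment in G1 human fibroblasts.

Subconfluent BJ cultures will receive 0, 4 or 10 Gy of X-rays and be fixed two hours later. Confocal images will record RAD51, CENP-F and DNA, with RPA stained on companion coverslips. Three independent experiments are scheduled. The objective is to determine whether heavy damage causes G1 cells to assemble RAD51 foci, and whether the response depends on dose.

Base the primary analysis on cultures in which division is blocked. Each dose will include a vehicle arm and an arm kept in 50 ng/mL nocodazole from one hour before irradiation until fixation. Otherwise, cells damaged in G2 or mitosis may divide and be counted as G1 responders. Neither CENP-F, DNA content nor a short EdU label distinguishes these daughters.

Eligible nuclei will be nonmitotic, 2N and below a CENP-F threshold calibrated against EdU, with borderline cases discarded. About 200 will be scored per condition per experiment. The endpoint is the RAD51-positive fraction minus that of the same arm at 0 Gy.

The comparison will be accepted only if blocked shams lack anaphases and telophases and blocked, irradiated S/G2 cells retain foci. RPA will indicate whether resected DNA is present.

A response retained in nocodazole will support G1 recruitment, without establishing completed recombination. A reduced response will suggest mixed origins, and an abolished one probable carry-over, with division inferred rather than observed. Vehicle results will be described only as G1 at fixation.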